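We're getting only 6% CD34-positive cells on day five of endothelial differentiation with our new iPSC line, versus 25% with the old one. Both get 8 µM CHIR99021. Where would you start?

I'd start with a CHIR titration, because the optimum differs between lines and 8 µM could be either too much or too little for this one. Seeding density changes the response, so test both together: 4, 6, 8 and 10 µM at half, usual and double density fits one 12-well plate. Run the old line alongside at its standard conditions, with the same CHIR aliquot and exact exposure time.

Watch the wells over the first three days. Heavy death suggests too much CHIR or too few cells, while persistent compact, iPSC-like colonies suggest too little or overcrowding. Brachyury staining of a duplicate plate around day two will show whether mesoderm induction worked. On day five, choose by the number of CD34/CD31 double-positive cells per well, since percentages can flatter a dying culture.

If every condition is poor, check the starting cells. They should be undifferentiated, mycoplasma-free and two or three passages past thaw. If Brachyury is strong but CD34 stays low, try 50 ng/mL VEGF after CHIR withdrawal, if you don't already add it, and compare harvests on days five to seven.

Meanwhile, 6% is usually enough for magnetic sorting if you scale up and use a second column pass. If two rounds of optimisation don't help, check the karyotype and try another clone.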